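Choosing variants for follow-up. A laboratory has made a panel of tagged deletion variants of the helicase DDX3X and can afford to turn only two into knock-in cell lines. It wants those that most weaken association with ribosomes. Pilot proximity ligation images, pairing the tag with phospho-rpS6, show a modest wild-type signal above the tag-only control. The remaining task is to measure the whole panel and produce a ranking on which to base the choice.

The natural first move is to seek more dots with emetine or prolonged, concentrated cycloheximide, and then rank the variants. Yet these treatments can deplete associations that require active translation. If wild-type signal sinks toward background, defective variants become hard to distinguish, and the wrong lines may be made.

Validate the preparation before ranking. Compare vehicle with cycloheximide at 100 µg/ml for 15 minutes at 37 °C, followed by prompt fixation. From dots per cell, compute (treated − tag-only)/(vehicle − tag-only). Blot matched cultures for phosphorylated and total eIF2α to detect initiation arrest. Proceed when retention is about one and phosphorylation has not risen. Otherwise, weaken or shorten the treatment, or fix without it. Because this starting point derives from a single protein, repeat the check on shortlisted variants.

Then rank by (variant − tag-only)/(wild type − tag-only), confirming comparable construct expression and phosphorylated and total rpS6. Choose the two reproducibly lowest variants. Reserve puromycin and one hour of 200 µg/ml cycloheximide for separate tests of translation dependence.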